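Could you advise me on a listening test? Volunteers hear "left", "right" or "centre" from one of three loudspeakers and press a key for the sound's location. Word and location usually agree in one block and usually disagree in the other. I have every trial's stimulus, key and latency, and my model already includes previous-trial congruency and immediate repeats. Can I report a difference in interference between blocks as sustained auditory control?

Not yet. Hearing "left" can revive whichever key was pressed when "left" last played, often beyond your covariates' one-trial reach. This favours congruent trials most in the usually agreeing block and could create your whole difference.

In the unfiltered logs, locate each word's latest presentation within listener and block. Score +0.5 if the key pressed then is correct now, and −0.5 otherwise. Fit your multilevel model with and without this score on identical trials. If the congruency-by-block interaction disappears, retrieval is explanation enough. Laboratories disagree about this, so let that comparison guide your report.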